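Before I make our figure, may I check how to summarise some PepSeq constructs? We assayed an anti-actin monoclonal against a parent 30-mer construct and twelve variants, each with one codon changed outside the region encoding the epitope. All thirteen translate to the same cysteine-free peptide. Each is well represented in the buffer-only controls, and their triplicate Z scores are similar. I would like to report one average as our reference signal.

These scores come from sequencing the DNA attached to captured peptides, so different encodings are counted separately. Flanking changes become a concern when they alter the peptide: a newly introduced cysteine tends to reduce enrichment, and other replacements can push it up or down unpredictably.

Your codon changes are synonymous, so the antibody meets the same peptide every time and neither effect applies. Go ahead and pool them. Average the triplicates for each construct, then report the mean and standard deviation of those thirteen values, describing the spread as technical variation among encodings.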